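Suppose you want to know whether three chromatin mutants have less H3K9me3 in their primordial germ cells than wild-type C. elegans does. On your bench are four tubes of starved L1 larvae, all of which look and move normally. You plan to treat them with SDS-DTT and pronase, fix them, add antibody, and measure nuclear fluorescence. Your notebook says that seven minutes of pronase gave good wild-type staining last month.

Those seven minutes tell you little about the mutants. Strains without any reported cuticle defect may need 7 minutes or 15–30, and an occasional one resists even 30. Nobody knows why. Stop too early and excluded antibody looks like lost methylation. Give everyone longer and the quick strains may fall apart.

So let each tube set its own time. Start with matched pellets of about 5 µL. After SDS-DTT and washing, add 100 µL of 15 mg/mL pronase E at room temperature, passing the worms through a 25-gauge needle a few times a minute. Every few minutes, examine 1–2 µL from every tube. As soon as fragments and dustlike single cells start increasing, stop that tube with 900 µL L-15 containing fetal bovine serum. Note the time, wash twice, and fix.

Afterward, confirm that somatic nuclei stained, and express each germ cell's signal relative to its nearest somatic neighbor, provided the mutations spare somatic H3K9me3. A strain that stays intact for 30 minutes and then stains blank is a technical failure.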